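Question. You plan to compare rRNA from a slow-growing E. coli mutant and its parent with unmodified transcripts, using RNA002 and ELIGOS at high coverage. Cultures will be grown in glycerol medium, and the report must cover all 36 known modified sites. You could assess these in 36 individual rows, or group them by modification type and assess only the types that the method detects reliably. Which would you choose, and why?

Model answer. Grouping assumes that members of a category are equally visible. When that assumption fails, either verdict on the category is wrong for someone: trusting it turns undetectable members into false losses, and rejecting it throws away informative ones.

The category at risk here is m6A. In wild type, 23S A2030 is normally called and A1618 is not, for reasons unknown. Accepting m6A would wrongly implicate RlmF, which methylates A1618. Excluding it would conceal any failure of RlmJ at A2030. Because laboratories report mixed results, this pattern needs verifying in the parent.

I would therefore use individual rows, interpreting each missing call by the parent's result at that position. I would start at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and inspect about five nucleotides each way. Sites uncalled in the parent, probably A1618, the three m5C sites and m4Cm1402, would be undetermined. A well-covered A2030 call present only in the parent would suggest reduced RlmJ methylation, which I would pursue by comparing error rates, sequencing rlmJ with its promoter, and running a site-specific assay such as SELECT.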